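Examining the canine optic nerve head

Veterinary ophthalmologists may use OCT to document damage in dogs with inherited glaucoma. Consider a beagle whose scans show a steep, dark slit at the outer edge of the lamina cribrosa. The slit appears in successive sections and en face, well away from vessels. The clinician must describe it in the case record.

Recording "disinsertion" could give this dog a lesion it does not have. Birefringent sclera changes light's polarization, which can hide intact tissue from conventional OCT in all these views. Reimage with polarization-diversity detection, balancing the reference powers of both channels. Identify the slit in the conventional-like reconstruction, |E1 + E2|², then compare the matching polarization-independent section, |E1|² + |E2|². Restored tissue signal means artifact, while an unshadowed, persistent slit supports damage. Canine evidence is thin, so check each case. Without this comparison, record a suspected defect with birefringence artifact not excluded.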